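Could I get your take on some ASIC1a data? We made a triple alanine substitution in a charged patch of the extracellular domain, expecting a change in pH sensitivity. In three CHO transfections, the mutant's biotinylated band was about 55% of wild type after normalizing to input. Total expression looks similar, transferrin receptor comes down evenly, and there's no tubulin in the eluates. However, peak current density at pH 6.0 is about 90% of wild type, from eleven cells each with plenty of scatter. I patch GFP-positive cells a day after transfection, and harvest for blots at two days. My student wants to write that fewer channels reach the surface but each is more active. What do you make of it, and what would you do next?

I wouldn't write that yet. The claim implies about 1.6 times more current per channel, but with that scatter, your 90% may well be compatible with 55%. Your controls look good, so I'd consider these explanations, in order:

1. The assays sample different things. You patch selected green cells on day one and blot the whole dish on day two, when wild type may have accumulated more at the surface. Run both from the same transfection at the same time, patching blind.
2. The mutant labels less well, which your controls wouldn't reveal. NHS-biotin reacts with accessible lysines, so if you removed any, the band could fall with no change in surface number. Changing nearby charges might also bury a lysine or shift it into a salt bridge, though that's less certain. In either case, check with an antibody against an extracellular tag on intact cells.
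3. The pH sensitivity did shift. Since pH 6.0 isn't necessarily saturating, fewer channels could give similar current by activating more fully. Run a curve from pH 7.0 to 5.0, conditioning at 7.8 to minimize steady-state desensitization.

Today, check the structure for lysines at or near the substitutions and put confidence intervals on both ratios. Then do the matched experiment, comparing maximal currents in roughly 20 cells each with series resistance compensated. If the gap survives, single-channel recordings or noise analysis would test your student's idea directly.

For now, you can write that surface biotinylation was reduced, with no detectable difference in current density at pH 6.0.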